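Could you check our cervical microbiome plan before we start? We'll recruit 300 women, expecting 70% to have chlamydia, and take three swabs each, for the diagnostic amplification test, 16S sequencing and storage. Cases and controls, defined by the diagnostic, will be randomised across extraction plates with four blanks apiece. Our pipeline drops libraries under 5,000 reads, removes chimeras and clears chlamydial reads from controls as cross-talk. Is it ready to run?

Most people would ask about batch effects, but randomising across plates keeps those from lining up with your groups. What concerns me is that one measurement is allowed to erase another made on different material. A test may need very few organisms and still miss an infection, plausibly because that swab or site supplied almost none. Where most participants are infected, those occasional failures are concentrated in a small negative group.

You will have about 100 controls. Assuming 95% clinical sensitivity and almost no false positives, roughly ten will have chlamydia. Your pipeline would delete the evidence that could identify some of them, while retaining their communities as examples of uninfected ones. Real differences would tend to shrink.

Remove that clearing rule before you run. In cohorts like yours, chlamydial reads in test-negative women can be mostly missed infections, though the exact proportion is poorly known. Flag these women, extract their stored swabs separately, and test them by replicate C. trachomatis qPCR. Add blanks and some women negative by both methods, who should rarely amplify if the confirmation is meaningful. Contamination stays a leading explanation if your sequencing blanks have comparable reads, or if the reads cluster beside heavily infected samples.

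Leave every diagnostic-positive woman among the cases, even without reads, because sequencing misses many infections. Then move the qPCR-confirmed women in with them, and report the comparison under both the original and the corrected labels.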